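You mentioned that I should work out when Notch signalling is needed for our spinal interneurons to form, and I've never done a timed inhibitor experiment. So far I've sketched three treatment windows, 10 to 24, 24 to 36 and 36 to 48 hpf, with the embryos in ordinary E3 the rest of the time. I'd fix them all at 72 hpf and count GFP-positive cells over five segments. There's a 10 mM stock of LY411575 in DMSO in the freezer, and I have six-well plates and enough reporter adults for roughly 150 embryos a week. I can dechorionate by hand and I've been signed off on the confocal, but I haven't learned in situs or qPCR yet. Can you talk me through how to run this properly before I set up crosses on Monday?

I'd use the first week as a dose pilot, because LY411575 is potent and washes out slowly. Try 1, 3 and 10 µM from 10 to 24 hpf alongside vehicle, with 0.1% DMSO throughout. For 10 µM, mix 3 µl of stock into 3 ml of E3 before adding embryos. Use 15 to 20 per well, aliquot the stock and wear gloves.

Set up Monday's crosses with dividers, collect eggs within 20 minutes of laying and keep them at 28.5°C. A 9 am spawning means dosing at 7 pm, with later changes at 9 am and 9 pm. Confirm bud stage before starting, and dechorionate all groups alike, using agarose-coated wells and a glass pipette because young embryos tear easily. End treatment with three five-minute washes and a fresh plate.

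You don't need in situs to see that the drug works. Early treatment should disrupt posterior somite boundaries and curve the body, so choose the lowest dose that does this consistently with good survival. Later windows lack the somite readout, so test each batch of solution on early embryos, or borrow a Tp1 Notch reporter, ideally a destabilised one.

For the main experiment, give each window its own DMSO control. Six groups of 20 fit your supply. Split each clutch across groups and repeat over three weeks. At 72 hpf, fix in 4% PFA overnight at 4°C in the dark, checking in the pilot that GFP survives. Image about ten per group at the same five segments, using the cloaca as a landmark, and count blind, with one value per embryo.

Counts could go either way, since blocking Notch causes premature differentiation, depletes progenitors and can switch cell fates. Slow washout also makes start times more informative than end times. If all windows look alike, stagger the starts and treat through to fixation. If early embryos are too deformed to count, start at 14 to 16 hpf.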